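On a hasty reading, I would have concluded that copper ruins pesticide analysis. It removes unwanted sulfur from sediment extracts, and the warning about degraded pesticides concerns fine powder. Coarse, activated, well-rinsed granules spare them in solvent, probably because there is less surface to react with.

My other reading concerns delivery vectors coated with the baboon envelope BaEV, which has two listed receptors. Doses established on ordinary human cells mainly measure entry through the efficient one, and deliver very little to cells with only the other. Each forecast assumes that the new case retains a decisive property of the old.

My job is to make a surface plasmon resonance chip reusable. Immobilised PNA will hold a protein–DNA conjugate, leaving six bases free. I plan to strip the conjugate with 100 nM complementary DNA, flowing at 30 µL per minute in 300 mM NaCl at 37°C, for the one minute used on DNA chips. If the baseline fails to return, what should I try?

The DNA chip corresponds to the powder and the ordinary cells, since it supplied my expectation. Its exchange speed is what I am assuming PNA retains. As with the vector, I would probably get much less than forecast, and might mistake unfinished displacement for protein fouling. Unlike the copper case, this would leave me with a procedure to repair.

The specific repair comes from PNA's solution behaviour at this salt and temperature, known for few sequences. Six toehold bases do not saturate the rate. It rises through ten, where it is still at best about 10⁵ M⁻¹s⁻¹, against DNA's usual 10⁶. I would switch to ten bases and anticipate roughly 4–13 minutes for 90% removal, with longer needed for a clean baseline. To test this on a surface, I would compare extended injections at 100 and 200 nM. If displacement is limiting, doubling the concentration should roughly double the decay rate.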